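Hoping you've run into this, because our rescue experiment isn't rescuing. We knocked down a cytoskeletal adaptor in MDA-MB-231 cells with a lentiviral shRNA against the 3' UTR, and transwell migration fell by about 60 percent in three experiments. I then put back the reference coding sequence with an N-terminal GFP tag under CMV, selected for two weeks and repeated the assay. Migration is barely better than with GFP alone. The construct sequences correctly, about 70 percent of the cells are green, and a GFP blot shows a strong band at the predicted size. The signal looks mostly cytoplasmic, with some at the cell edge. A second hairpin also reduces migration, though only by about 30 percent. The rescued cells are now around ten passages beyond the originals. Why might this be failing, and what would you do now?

My first suspect is the rescue protein, either its level or its tag. Adaptors are dose sensitive because an excess separates their partners into incomplete complexes, and a strong CMV-driven band with mostly cytoplasmic signal fits that. N-terminal GFP can also block a binding site or targeting signal. Having 70 percent green cells would only dilute a rescue, not abolish it.

An off-target effect is a close second. The weaker phenotype with the second hairpin is reassuring only if its knockdown is also weaker. If both deplete equally, much of that 60 percent may be off-target and cannot be rescued. After those, consider whether these cells mainly express a different isoform from your reference sequence, which RT-PCR can check, and whether ten extra passages have changed the baseline.

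Start with a blot using an antibody against the adaptor itself, comparing control cells, both hairpins and the rescue. That shows the degree of overexpression, the relative knockdowns, whether knockdown has persisted and whether the endogenous size matches your isoform. Then sort the rescue cells into low and high GFP populations and assay them beside passage-matched control and GFP-only knockdown cells. Rescue in the dim cells alone points to dose. If the construct also slows control cells, it is interfering with migration.

For the rebuild, I'd use the untagged, locally expressed isoform with a separate fluorescent marker, under a doxycycline-inducible or weaker promoter such as PGK, and aim for near endogenous levels. Try a C-terminal tag if you need imaging. Put the rescue construct into early-passage cells first, add the hairpin afterwards and assay within about a week, which limits adaptation. Plate an equal aliquot outside the transwell to catch differences in growth or survival.

If untagged protein at the right level still fails, test the phenotype with CRISPRi or pooled knockouts using two or three guides. Normal migration despite good depletion would make the hairpin effect very likely off-target.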